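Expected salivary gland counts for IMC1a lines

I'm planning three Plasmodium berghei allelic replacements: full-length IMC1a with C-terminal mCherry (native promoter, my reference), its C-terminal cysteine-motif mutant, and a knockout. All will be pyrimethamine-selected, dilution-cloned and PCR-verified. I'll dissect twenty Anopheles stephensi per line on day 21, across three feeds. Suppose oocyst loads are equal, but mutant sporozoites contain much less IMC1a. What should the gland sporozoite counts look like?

Let's trace the route from oocyst to gland. IMC1a belongs to the network that gives sporozoites their shape and mechanical strength. Without it, oocysts still form, but the sporozoites are misshapen, move poorly and fail to colonise the glands. Equal oocyst loads can therefore give very unequal gland counts.

First we should ask what mCherry does besides glow. It sits next to the C-terminal cysteine motif, so could it disable that motif in our reference? That would matter if the motif needed a free end, as a prenylation signal does. These cysteines are more plausibly palmitoylation sites, which have no such requirement. The tag would have to largely mimic the mutation to erase our comparison, yet the reference holds much more IMC1a, which argues that its motif still works.

Next come selection and cloning. All three lines share them, pyrimethamine exposure occurs long before sporozoites form, and equal oocyst loads argue against a clone having lost transmissibility during passage. These steps are unlikely to determine the ranking.

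Finally, dissection can carry over sporozoites from the haemolymph or the gland surface. That is small beside a normal gland load, but could account for a few in the knockout, so we should rinse the glands before homogenising them. Day 21 allows ample time for normal invasion.

We should expect the reference to be highest, roughly thousands to ten thousand or more per infected mosquito, depending on oocyst load. The cysteine mutant should be reduced but clearly positive, because its remaining IMC1a should provide partial function, and the knockout should be at or near zero. A severalfold drop is a reasonable rough guess for the mutant, although counts need not fall in proportion to protein.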